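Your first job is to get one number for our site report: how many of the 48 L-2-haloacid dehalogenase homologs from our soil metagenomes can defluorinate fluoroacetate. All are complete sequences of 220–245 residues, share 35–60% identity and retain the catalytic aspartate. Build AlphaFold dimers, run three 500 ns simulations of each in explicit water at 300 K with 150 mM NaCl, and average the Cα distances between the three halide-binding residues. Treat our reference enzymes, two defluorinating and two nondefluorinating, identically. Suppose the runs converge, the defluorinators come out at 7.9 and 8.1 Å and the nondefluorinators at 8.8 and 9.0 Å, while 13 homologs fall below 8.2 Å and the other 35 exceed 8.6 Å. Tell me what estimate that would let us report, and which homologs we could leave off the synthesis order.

The tempting report is 13 of 48, or 27%, with the other 35 dropped. A compact halide pocket is a sensible thing to look for, since fluoride is small and needs close stabilization, but I need to know whether this distance predicts activity in your sequences.

Sampling noise is not the obvious problem, because the runs converge and the groups are well separated. Truncation and loss of the nucleophile are excluded, and at 35 to 60% identity the overall fold should be modelled reasonably. Identical treatment also rules out differences in simulation settings.

What else separates the two positive references from the two negatives, though? They are different proteins, presumably differing at many positions, so the spacing could reflect ancestry or loop structure that happens to accompany activity in these four. Even an unrelated measurement would rank both positives below both negatives one time in six. The clean split among the homologs does not resolve this, since two structural subfamilies could produce it just as well, and none of the 48 has a measured activity.

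Could the chemistry justify the cutoff without more calibration? I don't think so. Cα distances describe the backbone, whereas breaking the carbon-fluorine bond depends on side chains, water and substrate alignment in the transition state. A wide resting pocket might close around fluoroacetate, and a narrow one might lack the right interactions. Errors are therefore possible in both directions, so 13 is neither a minimum nor a maximum. Making only those 13 would also hide any active enzymes among the rest.

I am confident that these results would support no estimate of the number of defluorinators and no exclusions. Report that 13 of 48 homologs have a compact predicted halide pocket, with activity untested. Keep all 48 on the order, and obtain the number by measuring fluoride release from fluoroacetate alongside the four references.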